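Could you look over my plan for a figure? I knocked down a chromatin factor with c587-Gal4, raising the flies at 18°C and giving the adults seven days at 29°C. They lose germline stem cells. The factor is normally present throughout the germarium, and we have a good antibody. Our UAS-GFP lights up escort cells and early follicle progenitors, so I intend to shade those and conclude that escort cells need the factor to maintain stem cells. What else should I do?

Expect cap cells to be depleted too, despite the cool rearing. Gal4 activity too weak to show GFP can probably still drive silencing, and larval expression may contribute. The evidence covers few proteins, so check yours. Stain knockdowns and controls on your exact schedule, identify cap cells by PZ1444, position and shape, and divide their background-subtracted intensity by that of control cap cells. If it is reduced, shade them and attribute the phenotype to cap cells, escort cells or both. Narrowing that down takes another driver or cell-specific rescue, validated by staining.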